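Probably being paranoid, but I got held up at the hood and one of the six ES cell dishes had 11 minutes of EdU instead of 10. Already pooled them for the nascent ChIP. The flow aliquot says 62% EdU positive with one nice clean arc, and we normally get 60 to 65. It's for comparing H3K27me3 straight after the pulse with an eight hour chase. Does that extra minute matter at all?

No, the extra minute doesn't matter, so carry on with the pooled sample.

One dish in six had a 10% longer pulse, which takes the pool's average to 10 minutes 10 seconds and adds roughly 2% more labelled DNA. That is well below the normal variation between ChIPs. H3K27me3 is restored over many hours, so chromatin that is one minute older is still nascent for your comparison with an eight hour chase. Your 62% with a clean arc also says the labelling worked as usual.

Note the timing in your lab book and keep the chase sample's pulse at the usual 10 minutes, with no correction in the analysis. Next time, starting the dishes a minute or two apart and stopping them in the same order will give you some slack at the hood.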